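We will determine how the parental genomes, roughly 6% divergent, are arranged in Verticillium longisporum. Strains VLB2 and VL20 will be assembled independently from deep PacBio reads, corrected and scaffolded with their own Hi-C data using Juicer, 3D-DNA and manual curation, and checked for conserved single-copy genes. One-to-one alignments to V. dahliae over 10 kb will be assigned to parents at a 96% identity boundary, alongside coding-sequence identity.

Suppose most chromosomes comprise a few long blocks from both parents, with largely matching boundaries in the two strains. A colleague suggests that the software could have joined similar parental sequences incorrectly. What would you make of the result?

A false join requires sequence that the assembler cannot assign to one parent. At 6% divergence, a 10 kb overlap contains roughly 600 differences, ample for deep, corrected long reads to separate the copies. Confusion should be confined to long, nearly identical repeats or homogenized tracts.

Agreement between strains does not entirely remove that risk, since the same software could fail at the same shared repeat. Hi-C, however, supplies different physical evidence. Long blocks wrongly joined from separate chromosomes would show a sharp loss of contacts across the junction and stronger contacts with their true partners. Some short reads may map to the wrong parent, but a 100-base read carries about six distinguishing sites, and residual mismapping tends to link corresponding positions in the two copies. It would not reproduce smooth contact decay across most junctions in two datasets.

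Parental assignment could also vary because conserved or rapidly evolving regions cross the 96% boundary for reasons unrelated to ancestry. That might mislabel isolated alignments, but is unlikely to generate a few long, consistent blocks per chromosome, especially where coding identity agrees and the corresponding copy receives the opposite assignment.

The result is best read as real mosaic chromosomes, formed by rearrangement between the parental genomes after hybridization. Shared boundaries suggest that most events preceded the separation of VLB2 and VL20, while unshared ones are candidates for later changes. Showing spanning reads and continuous Hi-C contacts at the junctions would answer the colleague directly. An occasional misjoin would not overturn the pattern.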